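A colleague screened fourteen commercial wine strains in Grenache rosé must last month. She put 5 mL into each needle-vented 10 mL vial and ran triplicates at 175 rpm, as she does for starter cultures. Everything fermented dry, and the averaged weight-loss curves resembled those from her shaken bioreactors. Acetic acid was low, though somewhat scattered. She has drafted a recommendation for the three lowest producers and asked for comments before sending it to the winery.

The recommendation should wait for a rerun at the same volume with the vials at rest. Among the setups tested, motionless 5 mL fills give the closest replicates. With shaking, the standard deviation for acetic acid can exceed a quarter of the mean, enough to reshuffle a ranking based on triplicates. Oxygen uptake is the probable reason.

Her low readings may also flatter the strains, because mild aeration tends to suppress acetic acid. She should not cut the volume to afford more replicates, either. Shaking just 3 mL reverses the effect and leaves acetic acid and acetaldehyde far outside the range for wine. Resemblance to the bioreactor curves is no reassurance, as it occurs at both volumes.

Since not every lab finds this pattern, she should first try four strains in six vials each, resting and shaken. She can then calculate 100 × SD / mean within strains, average by trait, and sum kinetics and metabolites separately. All fourteen should be retested under the lower-scoring condition, with sugar confirmed below 1.5 g/L before ranking.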